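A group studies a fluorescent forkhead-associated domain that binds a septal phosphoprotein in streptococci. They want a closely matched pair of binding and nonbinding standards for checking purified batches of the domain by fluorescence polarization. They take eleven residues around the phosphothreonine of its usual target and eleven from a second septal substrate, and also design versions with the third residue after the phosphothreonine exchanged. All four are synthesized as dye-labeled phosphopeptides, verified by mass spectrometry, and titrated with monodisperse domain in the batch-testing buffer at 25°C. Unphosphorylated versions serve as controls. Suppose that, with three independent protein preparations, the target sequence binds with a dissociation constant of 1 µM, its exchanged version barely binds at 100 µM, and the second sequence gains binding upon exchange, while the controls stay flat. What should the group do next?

A polarization signal can rise for reasons unrelated to phosphopeptide recognition. The dye may stick to the protein, concentrated protein may increase viscosity or scatter light, and here the domain's own fluorescence could leak into the detection channel. Each of these would also affect the unphosphorylated peptides over the same titration. Those controls stay flat, so none is a plausible source of the binding curve. Monodisperse protein and agreement among three preparations also make aggregation or one unusual batch unlikely.

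The negative standard deserves separate attention, since a peptide can fail to bind simply because it was made incorrectly. Mass spectrometry confirms the expected composition, including the phosphate. More tellingly, the exchange works in both directions, removing binding from the target and conferring it on the second sequence. A synthesis fault or an accidental dye effect would hardly produce that pattern. It is also what the structure of these domains predicts, as the third residue after phosphothreonine is a major determinant of their specificity.

Is the separation large enough for routine use? With the labeled peptide well below the dissociation constant, the target will be about half bound at 1 µM domain and about ninety percent bound at 10 µM. A variant that barely binds at 100 µM should remain close to baseline throughout that range. Short peptides may not reproduce recognition of the intact proteins at the septum, but checking purified batches does not require them to. The measurements were already made in the buffer in which the standards will be used.

The evidence supports this limited purpose with high confidence, and further substitutions or another binding method would consume material with little prospect of changing the choice. The group should adopt the target phosphopeptide and its exchanged version, which differ at only one residue, as the binding and nonbinding standards. Batch testing can begin with a short titration spanning 1 µM, since a single saturating concentration could conceal a partial loss of active protein.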